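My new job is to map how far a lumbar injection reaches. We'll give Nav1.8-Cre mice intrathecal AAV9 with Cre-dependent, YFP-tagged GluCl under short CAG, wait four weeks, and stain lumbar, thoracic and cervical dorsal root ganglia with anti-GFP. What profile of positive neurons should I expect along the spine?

I'd be drawing a boundary where a signal stops being visible. If a signal is weak even at its source, it can sink into background well before the thing it marks runs out.

Here it may be marginal in the lumbar ganglia already. This construct can give too little protein per neuron for dependable antibody scoring, probably because channel fusions accumulate poorly. I expect threshold-sensitive counts, probably low by an unknown amount. I can't predict the true profile, and might call the cervical ganglia spared when they aren't.

I'll map the tag's mRNA by amplified in situ hybridisation instead. Each level gets matching sections with a negative-control probe, and I'll put the cutoff two standard deviations above their mean, keeping the imaging fixed and scoring roughly 300 neurons per level. I also need Cre-negative mice given the same injection, to learn how much of the labelling at each level is leak.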